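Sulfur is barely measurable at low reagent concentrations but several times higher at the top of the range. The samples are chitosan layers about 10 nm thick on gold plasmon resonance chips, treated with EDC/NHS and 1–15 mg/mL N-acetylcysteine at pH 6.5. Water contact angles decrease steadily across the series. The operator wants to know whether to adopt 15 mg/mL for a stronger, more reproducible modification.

Suspect coating loss, since surplus thiol seems to strip chitosan and attach to the chip itself. Better wetting does not rule this out. Check dry thickness against a buffer-only chip, and include gold in the XPS composition. A thinner layer with a stronger gold signal has failed, even if the S 2p thiolate peak at 162 eV has yet to appear. Discard those conditions and any showing that peak. Using only intact chips, plot total sulfur times the 164 eV fraction, and work at the concentration where the curve first flattens.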